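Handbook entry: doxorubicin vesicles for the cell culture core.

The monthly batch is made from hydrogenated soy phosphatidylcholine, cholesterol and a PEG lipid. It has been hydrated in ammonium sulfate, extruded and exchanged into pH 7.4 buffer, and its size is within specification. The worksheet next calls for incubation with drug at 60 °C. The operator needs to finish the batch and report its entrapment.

1. Check the membrane composition, because it determines the temperature. Span 60/cholesterol/Solutol niosomes load better unheated, apparently because heat drains their gradient. For them, pH 9 Tris gives about double the entrapment of PBS, though some uptake is independent of the gradient. This batch consists of rigid phospholipid liposomes, so follow the worksheet.
2. Keep the pH 7.4 buffer. These liposomes load well in it, and alkali would needlessly risk degrading or precipitating the drug.
3. Add doxorubicin and hold at 60 °C for the worksheet's stated time, protected from light. This bilayer admits drug very slowly at room temperature and retains its gradient during warm loading.
4. Cool the batch to tighten the membrane, and save some whole suspension so that total drug can be measured.
5. Pass the rest through a size-exclusion column to remove free drug.
6. Dissolve samples of both in acidified isopropanol and read against matched standards. Report 100 × liposomal drug/total drug, correcting for volumes because the column dilutes the sample.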